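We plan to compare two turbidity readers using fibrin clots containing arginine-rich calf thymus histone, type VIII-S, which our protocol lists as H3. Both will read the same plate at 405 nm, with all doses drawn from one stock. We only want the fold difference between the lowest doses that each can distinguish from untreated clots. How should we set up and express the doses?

Best answer: You have a bulk amount carrying one component's name, which inflates that component whenever others contribute. Glycolytic capacity can be overstated similarly when all of a culture's acidification is counted, including a background seen without sugar.

VIII-S is largely H4 and H2 variants, so treating its weight as H3 would indeed exaggerate an absolute H3 threshold. But you want a ratio within one stock. Whatever fraction is H3 multiplies both thresholds and cancels, and both instruments see identical clots. Knowing the composition couldn't change your answer.

Make an ordinary dilution series downward from 100 mg/L, with replicates and histone-free wells. Record the doses by mass as mixed core histones, apply the same detection criterion to both readers, and divide one threshold by the other.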